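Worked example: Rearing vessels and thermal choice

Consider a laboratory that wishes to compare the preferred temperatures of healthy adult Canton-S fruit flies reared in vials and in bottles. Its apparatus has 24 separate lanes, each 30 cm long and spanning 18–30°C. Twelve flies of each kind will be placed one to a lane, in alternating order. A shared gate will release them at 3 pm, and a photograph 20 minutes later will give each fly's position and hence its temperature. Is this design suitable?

Long trials cause trouble when flies queue for one runway. The session then lasts many hours, and because Canton-S flies choose warmer temperatures as the day passes, those tested late read higher. The remedy is a fixed daily window with three-minute trials, which give much the same mean as 10–20 minutes for single Canton-S adults on a 30 cm gradient.

Here there is no queue. Every fly is read at 3:20 pm, so time of day cannot separate the groups. Keep the 20-minute trial and compare the two means as planned.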